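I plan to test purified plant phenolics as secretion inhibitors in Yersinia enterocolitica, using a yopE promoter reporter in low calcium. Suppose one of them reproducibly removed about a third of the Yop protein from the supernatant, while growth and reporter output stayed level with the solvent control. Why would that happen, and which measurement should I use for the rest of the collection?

**Best answer:** Secretion can fall without transcription following. In Y. pseudotuberculosis, the yopH reporter is known to miss reductions of 30–50%, and your system may do likewise. The likely explanation is that the reporter relies on feedback from secretion, which might require a block of around 70% or more, or a block at a particular step.

Given the result you describe, choosing compounds by reporter would discard inhibitors you want. Spin down every treated culture, quantify effector in the supernatant, correct for density, and pick your hits by comparing that with solvent controls.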